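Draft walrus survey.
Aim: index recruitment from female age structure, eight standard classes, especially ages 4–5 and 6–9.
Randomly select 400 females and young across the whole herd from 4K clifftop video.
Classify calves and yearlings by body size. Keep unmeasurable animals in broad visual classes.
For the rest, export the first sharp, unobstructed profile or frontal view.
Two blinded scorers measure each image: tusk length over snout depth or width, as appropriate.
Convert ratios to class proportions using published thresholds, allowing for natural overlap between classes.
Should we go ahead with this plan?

Walruses sort themselves within a haulout, but random selection across the whole herd deals with that. Keeping unmeasurable animals in broad classes avoids silently dropping them, and body size is reasonable for calves and yearlings with little visible tusk. Natural overlap between the older classes is also allowed for.

The weaker assumption is that any sharp profile or frontal image gives a valid ratio. In profile, tusk length and snout depth run in roughly the same direction, so looking down from a cliff shortens both and much of the error cancels. In a frontal view, snout width runs across the image and is preserved, while the tusks shorten whenever they tilt towards or away from the camera. A tilt of 30 degrees out of the image plane reduces the ratio by about 13%, and 45 degrees reduces it by about 29%. Either frame could be perfectly sharp and unobstructed.

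That error runs mainly one way, making females look younger. Some aged 6–9 could fall into 4–5, and older animals into 6–9, distorting the very classes used to index recruitment. Two blinded scorers would agree on the same foreshortened image, and an allowance for biological overlap would not remove the bias. Its size depends on camera elevation, head posture and the share of frontal views, so it is a substantial risk rather than a known amount.

Go ahead only after changing the frame rule: follow each selected animal until its tusks lie approximately perpendicular to the line of sight, leaving it in a broad class if they never do. Before full scoring, compare frontal and profile assignments for a few dozen females that offer both under this rule. If they agree without a directional shift, use both views. If frontal views still score younger, use profiles for the fine classes and keep frontal-only animals in the broad ones.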